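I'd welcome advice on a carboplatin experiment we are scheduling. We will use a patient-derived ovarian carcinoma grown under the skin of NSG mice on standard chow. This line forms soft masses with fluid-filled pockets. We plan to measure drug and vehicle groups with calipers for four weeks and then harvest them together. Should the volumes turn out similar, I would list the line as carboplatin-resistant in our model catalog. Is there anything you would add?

I would examine the tissue before assigning that label, because your tumors are cystic. Established FaDu carcinomas in nude mice fed fish oil are also wet, and in them the ACOX1 inhibitor 10,12-tricosadiynoic acid reduces non-necrotic cancer cells in sections with no size change that calipers can detect. It is an open question whether that carries over to your line or to carboplatin. If it does, you would be cataloging a responsive model as resistant.

An inexpensive check fits into your planned harvest.

1. Weigh every drug and vehicle tumor, cut it open, let it drain and weigh it again. The loss divided by the starting weight gives the share that was free fluid.
2. Fix the tissue in 4% paraformaldehyde, embed it in paraffin and cut at 5 µm, noting tears in each group.
3. Stain one entire section from each tumor with hematoxylin and eosin.
4. Ask someone who does not know the treatments to score cancer cell density and viable fraction. That fraction is viable cancer area divided by total tissue area. Keep necrosis in the denominator and leave tears out. This is the crucial step, since scoring only healthy-looking patches would hide the loss you are looking for.
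5. If the groups differ and the difference follows the tearing, recut before claiming a response.
6. If it remains in undamaged sections, confirm it at several depths by staining for pan-keratin, which marks carcinoma cells, and counting positive cells outside necrosis on coded slides.

Should you then want a figure for the whole tumor, the first thing to try is viable fraction multiplied by drained weight, presented as an exploratory estimate.

If fluid, density and viable fraction are comparable between groups, classify the line by size as you intended. If they differ, put viable cancer content next to size in the catalog and base the classification on both.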